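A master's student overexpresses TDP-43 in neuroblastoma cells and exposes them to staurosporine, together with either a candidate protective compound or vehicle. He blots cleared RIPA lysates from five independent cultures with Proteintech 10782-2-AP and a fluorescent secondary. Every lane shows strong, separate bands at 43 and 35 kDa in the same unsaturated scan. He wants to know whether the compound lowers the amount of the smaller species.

**Question 1. When can this antibody give a misleading answer?**

It can miss the scarce endogenous fragment in unstressed cells, even though its immunogen overlaps that fragment. A decline of more than half, such as GSK3 inhibition can cause, may then go unseen. Abcam ab57105 is the better starting point there, although findings vary among laboratories and you should confirm detection in your own vehicle lanes.

**Question 2. Does he need to repeat his blots with ab57105?**

No, he does not. His stressed, overexpressing cells make abundant fragment, and it is clearly measurable in every lane, including the treated ones. Sensitivity is not limiting, so his existing scan will serve.

**Question 3. How should he reach his answer?**

He should subtract local background and calculate fragment/loading control, fragment/full-length and full-length/loading control. He then expresses each relative to vehicle and compares conditions across the five cultures. A fall in both fragment ratios supports a reduction in soluble fragment, without showing whether cleavage, clearance or aggregation changed.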